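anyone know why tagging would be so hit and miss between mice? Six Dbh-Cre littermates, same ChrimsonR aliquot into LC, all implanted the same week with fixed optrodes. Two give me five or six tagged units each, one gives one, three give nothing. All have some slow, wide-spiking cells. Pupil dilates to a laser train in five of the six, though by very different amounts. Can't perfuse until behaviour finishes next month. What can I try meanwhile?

Most likely it's electrode placement. Mouse LC is so narrow that a 100 to 200 µm miss loses the units while red light still reaches it. Dilation suggests working opsin in five mice, though expression may vary, and slow, wide spikes alone don't prove you're in LC.

1. Measure pupil responses across powers, say 1 to 15 mW with two second, 20 Hz trains. Strong dilation without tags points to electrode position, while weak dilation points to expression or light delivery. Clean the ferrules and mask stray light first.
2. Retag with 5, 20 and 50 ms pulses at 0.5 Hz, plus twenty 1 s pulses 20 s apart, since weakly expressing cells fire late. This is your best chance of gaining units. Count consistent rate increases with matching waveforms even without tight locking, as LC cells seem to inhibit rather than excite unlabelled neighbours. That may not hold everywhere, and arousal also raises firing, so check that some nearby LC-like units aren't excited, and confirm selective expression at histology.
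3. Inspect raw traces for evoked multiunit activity, because sorters can discard synchronous spikes.
4. Check whether the slow cells burst then pause after a startle and fire ahead of spontaneous dilations. If so, they're probably LC with too little opsin or light. Clonidine suppression adds evidence, but save it until behaviour ends.

If stimulation could affect your task, test after the day's session. Fixed electrodes that missed can't be rescued, so keep those mice for behaviour and report untagged LC-like units separately as putative. Make marking lesions before perfusing, and use microdrives next time.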